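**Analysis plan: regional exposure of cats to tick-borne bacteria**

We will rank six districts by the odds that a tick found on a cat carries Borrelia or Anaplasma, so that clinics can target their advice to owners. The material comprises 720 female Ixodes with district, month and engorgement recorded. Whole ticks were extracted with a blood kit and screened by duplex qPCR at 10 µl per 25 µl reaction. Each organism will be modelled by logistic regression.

Negatives will be verified before modelling. Host-collected ticks, including flat ones, can yield extracts that abolish one or both signals without any warning Cq delay. Adjusting for engorgement would therefore leave false negatives that could distort the ranking.

Because evidence across laboratories is mixed, we will spike both targets into reactions from 48 negative extracts spanning all feeding stages. We will test 2, 5 and 10 µl against a spike-only control and count failures per target. All negative results will then be retested in duplicate at 2 µl, or lower if needed to eliminate failures. The models will use these revised calls.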